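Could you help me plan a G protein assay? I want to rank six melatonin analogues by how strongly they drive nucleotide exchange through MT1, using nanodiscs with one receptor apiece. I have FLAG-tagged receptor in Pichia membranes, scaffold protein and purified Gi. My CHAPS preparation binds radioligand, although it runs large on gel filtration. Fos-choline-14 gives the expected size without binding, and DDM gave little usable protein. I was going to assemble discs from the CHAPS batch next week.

Remake the receptor first. Your CHAPS batch probably contains oligomeric lipid-protein complexes, so you could not credit its signaling to single receptors.

Use Fos-choline-14 to disperse MT1 and just a little CHAPS to keep it binding. Resist making CHAPS the main ingredient or washing the Fos-choline-14 away. Mixtures with 0.5–1% CHAPS in severalfold excess return you to oligomers. At 0.1%, CHAPS works well below its critical micelle concentration because its partner already provides micelles.

1. Work throughout in 50 mM HEPES, pH 7.4, with 500 mM NaCl, 1 µM D600 and one part cholesteryl hemisuccinate per ten parts detergent by weight.
2. Bring membranes to 2 mg/mL protein with 1 mM PMSF, **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v). After five minutes at room temperature, centrifuge at 100,000 × g for 45 minutes.
3. Keep **both detergents at 0.1%** for anti-FLAG capture and gel filtration, and pool the monomers. Budget for 150–200 µg from 100 mg of membrane protein.
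4. Measure particle dimensions by negative-stain electron microscopy, as oligomers can look equally homogeneous.
5. Dilute an aliquot into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate for saturation binding. Precipitate with gamma globulin and PEG, then filter. Multiply Bmax in pmol/mg by mass in kDa and divide by a million to estimate the active fraction. Expect roughly a tenth.
6. Few mixtures have been explored, so if binding disappoints, vary CHAPS at constant Fos-choline-14 and take the lowest amount giving active monomers.
7. Benchmark affinities against mammalian membranes. The weaker binding typical of yeast should largely recover on purification.
8. Reconstitute with excess scaffold and lipid to favor single occupancy. A reference agonist should give exchange around ten times faster than empty discs. Then rank your analogues at saturating concentrations on one disc batch, so that active receptor content stays constant.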